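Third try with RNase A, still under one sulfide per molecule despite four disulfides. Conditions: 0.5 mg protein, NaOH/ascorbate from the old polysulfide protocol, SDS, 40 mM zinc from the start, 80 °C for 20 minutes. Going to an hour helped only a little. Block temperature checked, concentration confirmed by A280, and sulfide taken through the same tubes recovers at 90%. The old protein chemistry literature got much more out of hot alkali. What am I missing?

My best bet is the ascorbate, so leave it out. Hot alkali releases sulfide from protein without a reductant, and in NaOH at 80 °C ascorbate can sharply lower the yield. Why is uncertain, so confirm it on your RNase. Your sulfide control needs no release step, so it would miss this. Twenty minutes is also short: at 80 °C, start with an hour and find the plateau.

Next, you may have less free hydroxide than you think. Zinc at 40 mM ties up 80 to 160 mM hydroxide, and ascorbic acid takes at least another equivalent. Trisodium phosphate buffers the mix and gives more reproducible yields than NaOH.

The third possibility is that protein traps the zinc sulfide or binds the dye. If your 90% recovery was without protein, spike a finished RNase digest. Poor recovery there calls for less protein and more thorough pellet washing.

I'd compare your current mix with and without ascorbate, plus one containing only 0.2 M trisodium phosphate, 0.12 M SDS and 40 mM zinc, each at 80 and 95 °C for an hour in screw-cap tubes. Keep the zinc in from the start, or most of the sulfide is lost during heating. Include blanks and processed standards. Try stronger base only if yields stay low, bearing in mind that the old protocols often involved hours of boiling in strong alkali with lead.

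Aim for at most about four sulfides per molecule, since much of the other sulfur ends up as cysteine or lanthionine. Your 0.5 mg is about 36 nmol, so four per molecule is about 146 nmol. That could exceed the linear range in a small final volume, so use 0.1 mg for this run.

If you plateau at two or three per molecule with good spike recovery, accept that as an empirical yield and run RNase as your reference. For a true cystine content, use performic acid oxidation and amino acid analysis.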